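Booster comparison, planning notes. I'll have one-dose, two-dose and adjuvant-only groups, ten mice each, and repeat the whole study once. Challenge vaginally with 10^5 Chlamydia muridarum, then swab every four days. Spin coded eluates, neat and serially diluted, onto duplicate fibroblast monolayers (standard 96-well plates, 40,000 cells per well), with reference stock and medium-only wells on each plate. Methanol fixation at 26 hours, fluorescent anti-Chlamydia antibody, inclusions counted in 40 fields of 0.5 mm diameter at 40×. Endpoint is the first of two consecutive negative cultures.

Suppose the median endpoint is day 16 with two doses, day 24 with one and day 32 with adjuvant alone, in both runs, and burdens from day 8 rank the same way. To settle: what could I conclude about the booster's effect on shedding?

Let's work out how much of the monolayer we see. Field counting relies on inclusions being plentiful and fairly evenly spread, and near clearance they become sparse. Each field covers about 0.2 mm², so 40 cover about 8 mm², roughly a quarter of a 32 mm² well.

With one inclusion in each duplicate, we would miss both a little over half the time. With five in each, that falls to roughly 6%, and with ten to about 0.3%. We also require two consecutive negatives. Sampling could therefore bring an occasional endpoint forward by one visit, but only when very little is being recovered. To manufacture an eight-day gap, boosted mice would have to linger at that floor while single-dose mice remained above it, which would itself mean less shedding. The ranking of burdens from day 8 supports the difference well before that floor matters.

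We also rely on each inclusion representing one infectious unit from the swab. C. muridarum develops faster than human strains, so could secondary infection inflate the counts? At 26 hours, primary inclusions should be conspicuous, with little time for secondary ones to develop. Any small effect would apply across all groups.

We can conclude that the booster reproducibly reduces culturable vaginal shedding and shortens its median duration by about eight days relative to one dose, and sixteen relative to adjuvant alone. Those timings have four-day resolution and describe culture negativity, so they don't establish elimination from tissues or protection against upper-tract disease.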